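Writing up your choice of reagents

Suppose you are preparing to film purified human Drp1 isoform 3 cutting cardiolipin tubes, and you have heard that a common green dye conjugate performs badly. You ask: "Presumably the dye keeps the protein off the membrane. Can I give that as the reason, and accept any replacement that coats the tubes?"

1. Do not give that reason, because it is unproven. State that Alexa 488 maleimide on native cysteines essentially abolishes lipid-stimulated GTPase activity.
2. Do not accept coating as sufficient, because some preparations bind yet remain unstimulated.
3. Assay each replacement by itself for tube binding and cardiolipin-stimulated GTP hydrolysis. Outcomes vary among laboratories, and GFP impairs Drp1 on either terminus.
4. Film only with a probe that passes both. C-terminal mEGFP, blended equally with unlabeled protein, is a workable choice. If yours fails, move on to testing N-terminal mEGFP or BODIPY-FL iodoacetamide.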